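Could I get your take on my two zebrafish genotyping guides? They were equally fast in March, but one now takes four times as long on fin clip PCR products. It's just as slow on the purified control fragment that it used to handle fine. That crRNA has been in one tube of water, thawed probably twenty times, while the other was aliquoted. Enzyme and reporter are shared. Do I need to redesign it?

No, I wouldn't redesign it. That crRNA has most likely degraded through repeated thawing and handling, perhaps with a trace of RNase. The design worked in March, the slow purified control rules out fin clip inhibitors or a fish polymorphism, and the other guide shows that your enzyme and reporter are fine.

Order the same sequence again, or use any untouched stock. Run old and fresh crRNA side by side at the same concentration on the control fragment, with your good guide and no-template controls. If the fresh one restores the speed, discard the old tube. If both are slow, remake the control fragment and check the guide dilution and ordered sequence.

For the replacement:

- Resuspend it at 100 µM in RNase-free 10 mM Tris with 0.1 mM EDTA, at pH 7 to 7.5.
- Store small aliquots in low-bind tubes at −80 °C, and thaw each only a few times.
- Record the time to threshold on the control fragment in each run, so you spot any decline early.

Don't rely on a NanoDrop reading to clear the old tube, because degraded RNA still absorbs at 260 nm.

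If you need genotypes before it arrives, try two to four times more of the old crRNA and a longer read, with known genotypes alongside. Recheck any recent calls that depended on this guide being negative, since slow signal could make a heterozygote look homozygous.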